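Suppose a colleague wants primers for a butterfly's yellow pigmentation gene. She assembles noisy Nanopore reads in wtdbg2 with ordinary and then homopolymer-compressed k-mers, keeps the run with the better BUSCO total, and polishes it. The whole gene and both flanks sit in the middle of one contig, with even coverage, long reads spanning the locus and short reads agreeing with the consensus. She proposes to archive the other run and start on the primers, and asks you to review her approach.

Her approach is sound for this purpose. Selecting a run by its total deserves a second look when the goal is a complete, contiguous genome. With noisy reads, the two seed types can recover different genes and leave breaks in different places, an effect known from one aphid and a possibility in other insects. For a butterfly reference genome, I would ask her to compare gene identifiers, align the runs and consider a merge.

Her primers, however, depend on one locus, and that locus is already complete and validated. It lies well away from the contig ends, so there is no break for the other run to bridge. The spanning long reads support its structure, and the short reads support the bases to which the primers must anneal. Any additional genes or joins in the archived run would lie elsewhere and would not alter the design. Merging would only bring more polishing and new junctions to verify.

She should keep the assembly that she chose and design the primers from that contig.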